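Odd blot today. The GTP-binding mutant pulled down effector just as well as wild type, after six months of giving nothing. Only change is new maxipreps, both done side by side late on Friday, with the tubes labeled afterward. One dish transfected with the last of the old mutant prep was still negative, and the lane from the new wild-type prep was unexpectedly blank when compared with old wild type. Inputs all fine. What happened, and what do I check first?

I almost certainly swapped the two maxipreps when I labeled them on Friday. The new "mutant" behaves like wild type, the new "wild type" behaves like the mutant, and both old preps behave as they always have. Normal inputs fit, since both constructs express, and simple cross-contamination wouldn't explain the blank wild-type lane.

First I'll sequence both new tubes across the mutated codon, alongside the old wild type and any trace left of the old mutant. Whole-plasmid sequencing would check the backbones too, and either way I'll look for mixed bases at that position. If the mutation creates or destroys a restriction site, digesting about 500 ng of each will tell me today. Meanwhile, I'll set both tubes aside and flag everything transfected with them.

If it's a clean swap, I can relabel, record the correction and repeat the pulldown once with old wild type as the reference. If either prep is mixed, I'll retransform and prep from a sequenced single colony. If both match their labels, the swap probably happened at transfection or loading, so I'll repeat with fresh dishes and prelabeled tubes.

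Today's blot gives me no reason to doubt the last six months. Next time I'll label flasks, columns and tubes before starting, and hold back a few micrograms of each verified prep.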